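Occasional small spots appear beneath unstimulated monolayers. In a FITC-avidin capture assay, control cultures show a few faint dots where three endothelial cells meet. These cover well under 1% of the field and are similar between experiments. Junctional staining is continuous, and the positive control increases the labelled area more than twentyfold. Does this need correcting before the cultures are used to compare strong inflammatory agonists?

No, this needs no correction. Tricellular corners are natural weak points in an endothelial monolayer, and the avidin capture assay is sensitive enough to reveal the small amount of tracer that passes there. Faint, reproducible dots covering well under 1% of the field, with continuous junctions and a twentyfold positive response, describe healthy cultures with plenty of range for strong agonists.

For the comparison itself:

1. Include vehicle and positive controls in every experiment, and report the baseline alongside the treated values.
2. Keep the tracer pulse short and identical, typically two to three minutes, then wash and fix promptly.
3. Set exposure on the strongest response so that it does not saturate, and use the same exposure and threshold throughout.
4. Sample each agonist near its own peak. Thrombin and histamine act within minutes, whereas TNF and IL-1β usually need several hours.
5. Image five to ten preselected fields per well, average them, and use independent experiments as your replicates.

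Report the percentage of area labelled rather than only fold change, since small variations in a near-zero baseline make ratios unstable. Record integrated intensity too, because it can separate agonists that label similar areas. I would only revisit the cultures if control spots became larger or began spreading along cell borders.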